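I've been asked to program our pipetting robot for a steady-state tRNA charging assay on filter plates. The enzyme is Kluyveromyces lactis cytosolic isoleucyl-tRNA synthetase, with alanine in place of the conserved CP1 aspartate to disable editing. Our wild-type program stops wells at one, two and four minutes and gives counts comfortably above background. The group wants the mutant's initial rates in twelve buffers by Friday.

Charging rates can drop severalfold when this aspartate becomes alanine, even though the synthetic site is far away. The existing program could therefore leave my early wells near background. I'll allow for anything from unchanged to fivefold slower, extend a trial row to twenty minutes, and choose stops within its linear range. Few orthologues have been characterised, so wild type goes alongside as a check. If charging is slower, only a single-turnover measurement will tell me whether transfer has slowed too. I can't assume it is spared just because it is in *E. coli*.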